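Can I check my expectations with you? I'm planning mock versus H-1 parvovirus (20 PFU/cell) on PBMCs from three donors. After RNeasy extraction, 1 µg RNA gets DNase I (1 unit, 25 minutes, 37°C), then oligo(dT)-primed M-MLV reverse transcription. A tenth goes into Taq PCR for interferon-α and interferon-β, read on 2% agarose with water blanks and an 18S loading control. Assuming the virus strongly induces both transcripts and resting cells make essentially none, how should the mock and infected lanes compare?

On your assumptions, the infected cells will contain abundant interferon-α and interferon-β mRNA. Both are polyadenylated, so oligo(dT) will prime them well, while the mock cells will supply almost no interferon cDNA.

The thing I'd pause over is genomic DNA. These interferon genes lack introns, so surviving DNA would give a product of the same size as the cDNA, and water blanks wouldn't reveal it. Would enough survive to make mock look like infected? A tenth of your reaction represents about 100 ng of RNA. If, as a rough guess, the column leaves 1% DNA by mass, that is 1 ng, or about 300 haploid genomes per PCR before digestion. One unit of DNase per microgram of RNA for 25 minutes at 37°C is a standard, ample treatment for that amount, and removing 99% or more would leave a few copies at most, or some tens of targets if your primers recognise all the interferon-α genes. Strongly induced transcripts should contribute many thousands of templates or more. Mock and infected samples also go through the same preparation, so residual DNA would add a similar trace to each. It might produce a faint band at very high cycle numbers, but at an ordinary 30 or so it shouldn't obscure the difference.

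The 18S RNA isn't polyadenylated, but it is so abundant that incidental priming normally gives a good band, which serves as a rough check on input.

For each donor, expect clear interferon-α and interferon-β bands at the predicted sizes in the infected lanes, with absent or very faint bands in the mock lanes. The 18S bands should be similar between the two, and the water blanks should be empty. Band strength may vary among donors, but all three should show the same direction of change.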